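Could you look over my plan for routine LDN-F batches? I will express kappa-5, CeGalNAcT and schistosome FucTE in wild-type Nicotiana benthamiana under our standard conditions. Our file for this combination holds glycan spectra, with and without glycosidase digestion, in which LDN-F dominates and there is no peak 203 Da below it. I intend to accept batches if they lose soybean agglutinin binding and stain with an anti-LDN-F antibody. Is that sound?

Yes, it is. Lectin loss can mislead with a new construct, carrier or host, because missing GalNAc reads the same as GalNAc masked by fucose. The hybrid sialTnFucT9a, for example, suppresses binding in these plants while making much fucosylated terminal GlcNAc. Your spectra already show that your exact combination makes LDN-F without that lighter product, and one confirmation is enough.

Run each batch beside an equally loaded control lacking FucTE. Accept it when the control binds the lectin, the batch does not, and the batch's LDN-F blot is positive.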